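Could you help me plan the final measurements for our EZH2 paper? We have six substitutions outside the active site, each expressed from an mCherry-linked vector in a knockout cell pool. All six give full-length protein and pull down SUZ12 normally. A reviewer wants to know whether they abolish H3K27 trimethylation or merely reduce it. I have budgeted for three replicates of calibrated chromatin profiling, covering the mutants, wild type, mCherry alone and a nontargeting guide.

Budget for one more arm, a catalytically dead rescue, and make it your definition of "abolished." EZH1 protein can climb in knockouts and recede once active or inactive EZH2 is supplied. Your six proteins assemble, so they probably remove a backup that mCherry-only cells retain. Measured against those cells, reduced activity could look like none.

1. Build Y731F, adjusting the number for your isoform, and confirm that it also expresses and pulls down SUZ12.
2. Prepare every arm together, gating on mCherry for comparable, near-native EZH2 levels.
3. Probe all arms for EZH1, which should be even across the rescues.
4. Quantify calibrated signal at a fixed target set, checking wild type against the nontargeting guide.
5. Per replicate, divide mutant minus dead by wild type minus dead, then multiply by 100.
6. Plot mCherry alone separately. A positive value does not mean that the knockout failed.

That last value tests whether the baseline matters in your line, which is worth knowing because support for EZH1 compensation here is limited and correlative. Describe mutants scoring zero as inactive in cells, since they might still methylate free histones.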